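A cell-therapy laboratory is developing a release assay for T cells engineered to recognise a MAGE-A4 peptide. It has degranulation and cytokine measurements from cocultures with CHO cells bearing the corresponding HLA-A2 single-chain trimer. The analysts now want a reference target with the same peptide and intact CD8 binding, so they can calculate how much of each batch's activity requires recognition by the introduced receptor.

Write the response as R = B + f(d, q), where B is background, d is ligand density and q is recognition strength. Wild type minus mutant isolates recognition only if the mutant's f is zero at matched d.

Sensitive T cells respond even at small q. K66A may leave q above zero and, despite the tether, lower d.

Therefore, start with V152E, numbered on the mature heavy chain, which can abolish activation without sacrificing expression. Few receptors support this choice, so require untransfected-level CD107a, IFN-γ and TNF after three hours with matched, high-expressing clones.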